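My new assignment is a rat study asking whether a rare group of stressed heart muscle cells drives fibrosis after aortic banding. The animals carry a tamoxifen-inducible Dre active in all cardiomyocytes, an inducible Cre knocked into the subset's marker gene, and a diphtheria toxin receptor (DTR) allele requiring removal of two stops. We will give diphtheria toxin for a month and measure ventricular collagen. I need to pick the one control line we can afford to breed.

Most people would drop Dre and keep Cre to match the knock-in. Yet Dre leaves cardiomyocytes everywhere behind one possibly leaky stop. A month of toxin could kill some and leave scars that Dre-negative controls never develop, making ablation look worse than it is.

I will use Dre; DTR littermates instead, with identical banding, tamoxifen and toxin, and disclose the unmatched Cre allele. The supporting evidence is slight and comes from mouse liver, so I will first examine unbanded, tamoxifen-treated rats of that genotype for scarring with and without toxin.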